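A behavioural scientist would naturally assume that an impulsive rat will turn up early at the reward port. More often it pulls out of its waiting port, checks itself and goes back. A tally of early arrivals leaves out all these abandoned starts.

A toxicologist may similarly trust a solvent because corals survive it unbleached. Yet dimethylformamide can make a coral push out its digestive threads, for reasons still unknown, while those measures stay normal. Both scores wait for an outcome that the underlying disturbance need not produce.

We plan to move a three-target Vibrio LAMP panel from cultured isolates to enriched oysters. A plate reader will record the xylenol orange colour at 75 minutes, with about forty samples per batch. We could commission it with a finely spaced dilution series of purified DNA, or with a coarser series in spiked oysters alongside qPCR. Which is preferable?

This panel also waits for a later outcome, so reactions that begin but fall short may be lost. New DNA matches the abandoned start or the ejected threads, while yellow, which needs a pH below 6.7, matches arrival or bleaching. Oysters would look cleaner than they are, and the plate reader still measures only the dye.

Choose spiked oysters. In shrimp, one primer set can yield product but no yellow, although it equals buffered LAMP on purified DNA. Only oyster extracts can show whether that happens here.

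1. Add 1 to 10,000 CFU, in tenfold steps, to replicate target-free portions. Enrich and extract as usual.
2. Compare colour, gel and qPCR separately for all three targets, and flag those that do worse by colour.
3. For flagged targets, try 90 minutes and 0.03–0.12 mM dye, rechecking weak positives and blanks.
4. Until a target matches qPCR, confirm its colour negatives in every species-positive sample.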